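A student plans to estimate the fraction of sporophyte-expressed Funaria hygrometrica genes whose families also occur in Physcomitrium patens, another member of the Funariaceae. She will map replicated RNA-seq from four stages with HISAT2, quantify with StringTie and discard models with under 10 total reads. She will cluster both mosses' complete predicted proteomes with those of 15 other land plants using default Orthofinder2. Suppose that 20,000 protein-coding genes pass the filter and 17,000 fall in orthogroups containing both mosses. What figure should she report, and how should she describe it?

The calculation needs a numerator and denominator drawn from the same set. Here both count Funaria protein-coding genes that passed the expression filter, so 17,000 can be divided directly by 20,000. Because complete proteomes were clustered, a family's presence in Physcomitrium does not depend on its being expressed there.

One possible concern is that Orthofinder misses distant homologs or splits families, making shared genes appear specific to Funaria. Moving the result by five percentage points would require 1,000 such genes, a third of the unshared set. These mosses belong to the same family, so most corresponding proteins should be easily recognised, and the other 15 plants help to link divergent members. Some short or rapidly evolving proteins, and some genes missing from the Physcomitrium annotation, will be overlooked. That probably makes the estimate slightly conservative without altering its meaning.

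The threshold of 10 total reads is also permissive and admits weakly transcribed models, which tend to be less conserved. A stricter threshold might raise the percentage somewhat, but this is a matter of defining expression and is handled by stating the cutoff.

She should report 85%, described as follows: "Of 20,000 Funaria protein-coding genes detected across four sporophyte stages (at least 10 total reads), 17,000 (85%) belong to orthogroups that also contain Physcomitrium patens genes." This is a fraction of genes, rather than of families or one-to-one orthologs. The remaining 15% have no Physcomitrium member in their orthogroup under this analysis and are not necessarily unique to Funaria.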